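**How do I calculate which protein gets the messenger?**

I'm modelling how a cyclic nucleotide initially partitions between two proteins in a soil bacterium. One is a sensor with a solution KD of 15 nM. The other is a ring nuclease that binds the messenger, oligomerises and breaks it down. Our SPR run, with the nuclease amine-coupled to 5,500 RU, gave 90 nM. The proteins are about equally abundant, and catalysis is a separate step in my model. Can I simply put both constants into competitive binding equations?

**Accepted answer**

Using those numbers directly would favour the sensor, and that conclusion could be backwards. Your nuclease may bind tens of times more tightly than the chip suggests.

At high loading, neighbouring subunits can form active oligomers. Their cleavage products wash off, which the software interprets as unbinding. For rapid product release, the reported constant is roughly (koff + f × kcat)/kon, where f is the proportion of bound messenger in active oligomers. Your model would therefore count catalysis twice, once explicitly and once inside the KD.

Remeasure that input first, above all at lower density. Couple six twofold dilutions of nuclease, from 1 µM down to around 30 nM. Make sure the predicted maximum signal, protein RU times the messenger-to-protein mass ratio, clears your noise.

Also get a cleavage-resistant messenger and test it against the enzyme by HPLC. Full 2′-fluoro substitution is appropriate when cleavage uses the ribose 2′-OH. Pass each compound over every surface using single-cycle kinetics. Threefold steps covering 0.1–200 nM, with 120 s injections and 600 s dissociation, are a sensible start.

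Now plot the 1:1 KDs against protein RU. Turnover shows up as a native KD that decreases on sparser surfaces while the analogue's stays put. Use the value where the native KD levels off, and confirm that the analogue is close. If both depend on loading, look into avidity or mass transport. For further confirmation, attach the nuclease by a lone biotin on its stacking face, opposite the pocket, to impede oligomerisation.

You can then calculate each complex as total sites × L/(KD + L), solving for free messenger L by mass balance. If you never reach a plateau, treat the lowest reliable KD as an upper bound and explore smaller values, including the analogue's, whose chemistry may affect binding.

Don't just divide 90 by a guessed factor. Support for this effect is indirect and limited to one protein.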